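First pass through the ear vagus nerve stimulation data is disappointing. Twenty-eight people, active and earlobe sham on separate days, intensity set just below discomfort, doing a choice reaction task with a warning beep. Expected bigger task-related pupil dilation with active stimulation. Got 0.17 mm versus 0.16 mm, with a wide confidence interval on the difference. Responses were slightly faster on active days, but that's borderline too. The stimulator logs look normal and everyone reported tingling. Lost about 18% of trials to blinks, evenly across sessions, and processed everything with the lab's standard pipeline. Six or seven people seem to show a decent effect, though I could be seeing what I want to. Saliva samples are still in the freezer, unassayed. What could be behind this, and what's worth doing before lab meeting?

My best bet is that any effect of this protocol is too small for your study to detect. Null pupil results are common with continuous or long-cycle ear stimulation, and the better evidence is for brief dilation after bursts lasting a few seconds. Tingling confirms skin stimulation, but not vagal engagement.

Two other explanations are worth checking. Baseline subtraction could be hiding a sustained increase, so compare raw prebeep diameter between sessions, and make sure the pipeline doesn't normalise each session separately. Alternatively, a brief effect could be averaged away because it follows the stimulator's timing. If stimulation cycled, use the logs to epoch around train onsets, active versus sham.

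For lab meeting, bring those two plots, the task time courses and the paired differences with their confidence interval, stating what effect size remains plausible. Check session order and delivered intensity too, especially for the borderline speeding. The balanced blink loss is unremarkable. Don't present the six or seven as responders, since noise alone would produce some, and only repeat sessions could establish that.

Leave the saliva frozen until you've fixed an analysis plan. Alpha-amylase is worth assaying if you have before and after samples on both days, though it is noisy. If everything stays flat, report an inconclusive result and pilot short bursts at rest against sensation-matched sham.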